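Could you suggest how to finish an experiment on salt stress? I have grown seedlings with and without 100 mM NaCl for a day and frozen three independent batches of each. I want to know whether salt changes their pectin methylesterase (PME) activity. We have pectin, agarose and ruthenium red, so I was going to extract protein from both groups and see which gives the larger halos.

Put the salt in the assay gel itself. Salt appears to stimulate existing PME, and extraction replaces the ions around the enzyme, so your two groups could look alike on a common plate.

1. Extract with 500 mM KCl, which keeps NaCl out of your controls.
2. Pour gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0, with and without 100 mM NaCl.
3. Split every extract across both gels, loading 5 µg protein in equal buffer volumes alongside boiled controls.
4. Incubate overnight at 37°C, stain, and compare halo areas within each extract.
5. Compare treated and untreated seedlings on the plain gel to measure extractable activity.
6. Dot-blot wall pectin from both groups with 2F4, an antibody that detects de-esterified stretches. Include seedlings given salt plus the PME inhibitor epigallocatechin gallate.

Larger halos on salt gels, unchanged extractable activity and wall de-esterification that the inhibitor reduces would together support activation of existing enzyme. Activation inside the plant would still be an inference.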